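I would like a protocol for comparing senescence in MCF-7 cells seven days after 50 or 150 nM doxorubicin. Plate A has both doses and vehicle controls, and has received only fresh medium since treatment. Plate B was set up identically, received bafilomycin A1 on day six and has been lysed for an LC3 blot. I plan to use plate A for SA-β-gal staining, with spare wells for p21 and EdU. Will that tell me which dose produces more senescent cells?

Yes, your plan is suitable. SA-β-gal can mislead when the cells being stained have been exposed to bafilomycin, which may suppress the signal even a week after washout. Your bafilomycin went only into plate B, so plate A can be stained and read as usual.

1. Check that the wells are subconfluent, because crowding can turn nonsenescent cells blue. Replate overgrown vehicle controls and let them resume growth.
2. Rinse with PBS, fix for about five minutes in 2% formaldehyde with 0.2% glutaraldehyde, and rinse twice more.
3. Prepare fresh stain containing 1 mg/mL X-gal, 5 mM potassium ferrocyanide, 5 mM potassium ferricyanide, 150 mM sodium chloride and 2 mM magnesium chloride in 40 mM citric acid/sodium phosphate at pH 6.0. Check the pH carefully, since a more acidic solution also stains ordinary cells.
4. Cover the cells, seal the plate and incubate for 12 to 16 hours at 37 °C without added carbon dioxide. Give every condition the same time. Finish labeling and fixing the spare wells before this incubation.
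5. Photograph random fields and score at least 200 cells per well, blind to dose. Divide blue cells by all cells scored.
6. For the spare wells, use a 24-hour EdU label before fixation, then detect EdU and p21. Determine the fraction that is enlarged, p21-positive and EdU-negative, taking thresholds from vehicle controls.
7. Estimate total cells per well from nuclear counts and multiply by the blue fraction. Report both fraction and number, since the higher dose may leave fewer survivors.
8. Repeat in at least three independent experiments and compare doses using the experiment as the replicate.

More blue cells, supported by the arrest markers, can be read as more senescence. If you also want to claim that the arrest lasts, maintain a separate plate in drug-free medium and watch for regrowth.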